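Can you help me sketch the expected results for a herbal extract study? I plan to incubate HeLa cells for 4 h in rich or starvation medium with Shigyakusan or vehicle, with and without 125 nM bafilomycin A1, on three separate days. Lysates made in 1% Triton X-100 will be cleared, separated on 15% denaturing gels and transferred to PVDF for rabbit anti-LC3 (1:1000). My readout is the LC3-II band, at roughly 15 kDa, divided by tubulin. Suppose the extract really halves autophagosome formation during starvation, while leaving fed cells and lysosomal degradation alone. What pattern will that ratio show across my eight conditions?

Your ratio reflects the balance between LC3-II being made and being destroyed. Bafilomycin largely removes the destruction, so the increase it causes within each treatment estimates flux over the four hours.

I would consider whether the band could be LC3-I, particularly if you see only one. That would spoil the prediction, but a 15% gel normally resolves LC3-I at roughly 16–18 kDa from LC3-II at 14–16 kDa, and many LC3 antibodies favour the lipidated form, so a faint upper band is unsurprising. Your design also identifies the band, because LC3-II builds up with bafilomycin and LC3-I does not. Loss during clearing is another possibility, but 1% Triton extracts most membrane-bound LC3-II, and any aggregate-bound remainder is unlikely to hide a twofold effect in these short treatments.

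For a rough sketch, set fed vehicle cells to 1. Fed cells with extract should also be 1, and both should rise equally with bafilomycin, perhaps to 2.5. Starved vehicle cells might read 2 without bafilomycin and 8 with it. Starved cells with extract would then read a little over 1 without bafilomycin and about 4.5 with it. These values are illustrative, and the starved lanes without bafilomycin are the least predictable, since rapid turnover can hold LC3-II at or below the fed level. The blocked value falls by slightly less than half because it includes LC3-II present before treatment.

So expect matching vehicle and extract values in both fed pairs, a lower value with extract in starved cells, and the clearest gap in starved cells given bafilomycin. The bafilomycin-induced increase during starvation should be roughly halved, from 6 to a little over 3 in this sketch. Compare those differences on the same unsaturated blot, because the fold increase with bafilomycin may barely change even when formation has halved.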